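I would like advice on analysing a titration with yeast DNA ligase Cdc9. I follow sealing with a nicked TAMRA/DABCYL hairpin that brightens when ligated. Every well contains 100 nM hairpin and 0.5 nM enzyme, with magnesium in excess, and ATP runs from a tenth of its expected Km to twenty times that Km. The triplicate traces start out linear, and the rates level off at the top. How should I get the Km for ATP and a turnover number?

Use the ordinary Michaelis–Menten analysis and keep every ATP concentration. A beacon assay needs a shortened series when the beacon itself is raised to a few hundred nanomolar, where its fluorescence can lag and give falsely low rates. Your hairpin stays at 100 nM throughout, so raising ATP brings it no closer to that ceiling.

1. Measure dilution series of sealed and nicked hairpin. Subtract the nicked calibration slope from the sealed one to obtain the signal per nanomolar of product.
2. Divide each well's early, linear slope by that factor.
3. Fit v = Vmax[ATP]/(Km + [ATP]) by nonlinear regression, and look over the residuals as you normally would. The plateau wells are valuable because they define Vmax.
4. Divide Vmax by 0.5 nM to obtain the turnover number, and give confidence intervals for both estimates.

Report these as apparent constants at 100 nM DNA, since that concentration may not saturate the enzyme. Nothing you describe calls for discarding the upper points or confirming them on a gel.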